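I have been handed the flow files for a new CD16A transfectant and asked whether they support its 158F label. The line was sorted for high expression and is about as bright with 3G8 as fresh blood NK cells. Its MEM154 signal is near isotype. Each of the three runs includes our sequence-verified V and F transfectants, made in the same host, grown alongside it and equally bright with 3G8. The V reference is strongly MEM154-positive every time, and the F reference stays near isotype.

I will report that the staining supports the 158F label. The case in which I would hold back is a dim transfectant, such as a typical CD16A-expressing NK-92 line, compared only with donor cells. There, V can give a feeble MEM154 signal despite obvious 3G8 staining, probably because there is too little receptor on the surface.

This line is as bright as primary NK cells, and the references show directly that MEM154 detects V at that brightness. They share its host and culture conditions, and they separate in every run. If my line expressed V at this level, I would expect it to look like the V reference, and it consistently looks like the F one.

The ordinary analysis is therefore enough. I will gate live single cells, divide each antibody's geometric mean fluorescence by that of its isotype, and tabulate the line beside both references. My note will read, "CD16A-positive by 3G8, with MEM154 staining consistent with 158F against matched controls." Nothing here calls for repeating the experiment.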